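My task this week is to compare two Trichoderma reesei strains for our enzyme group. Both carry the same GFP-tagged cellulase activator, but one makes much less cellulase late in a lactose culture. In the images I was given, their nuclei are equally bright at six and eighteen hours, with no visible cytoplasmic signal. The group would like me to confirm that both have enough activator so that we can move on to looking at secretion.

I cannot cross off the activator yet. Equal brightness could mean intact protein in one strain and leftover GFP in the other. The tag withstands proteolysis, and in this fungus it seems to linger in nuclei. The evidence for that retention is limited, so I will image a GFP-only strain myself.

What settles the comparison is an anti-GFP Western matched to the images. I will photograph both cultures at both times, freeze biomass straight away, and lyse it cold with protease inhibitors. Each lane gets about 20 µg, and the membrane must span the fusion down to free GFP at roughly 27 kDa. I will include the untagged parent, a small GFP-only load, and a stable fusion to check my extraction.

Then I will compare unsaturated, loading-normalized full-length bands and work out full-length over total GFP-specific signal. If that ratio stays high in both strains, the imaging comparison stands. If it sinks in either, I will rely on the full-length bands, blot nuclear fractions, and check cellulase transcripts before we turn to secretion.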